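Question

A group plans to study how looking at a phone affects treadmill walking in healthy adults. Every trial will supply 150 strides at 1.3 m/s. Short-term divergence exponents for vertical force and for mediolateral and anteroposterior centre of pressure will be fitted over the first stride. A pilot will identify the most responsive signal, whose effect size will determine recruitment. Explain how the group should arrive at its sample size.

Model answer

Unequal record lengths would bias the exponents, but every trial here has the same number of strides.

The weaker point is that unlike candidates compete under one setting. Whichever happens to suit that setting has an advantage, and the ranking may change under another. The repair enzyme APE1, for instance, barely cuts peptide-bearing DNA lesions in its standard buffer, so they seem resistant. For unknown reasons, it does cut them in mildly acidic, low-magnesium buffer.

Here the signals are the candidates and the window is the setting. It will dilute the vertical slope with plateau while catching only part of the other rises. The group might therefore discard a useful signal and base recruitment on an effect size peculiar to that window.

The fits must be settled first. The rapid rise lasts roughly 0.5–0.75 stride for vertical force, 1.5–2 strides mediolaterally, and longer anteroposteriorly, which cannot be inferred from the waveforms' periods. The group should extend each pilot curve to its plateau and fit from 10% to 90% of its height above the starting value, provided that a slow tail does not dominate. Since this rule is not proven more reliable, they should check that the ranking survives modest threshold changes, and only then calculate the sample size.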